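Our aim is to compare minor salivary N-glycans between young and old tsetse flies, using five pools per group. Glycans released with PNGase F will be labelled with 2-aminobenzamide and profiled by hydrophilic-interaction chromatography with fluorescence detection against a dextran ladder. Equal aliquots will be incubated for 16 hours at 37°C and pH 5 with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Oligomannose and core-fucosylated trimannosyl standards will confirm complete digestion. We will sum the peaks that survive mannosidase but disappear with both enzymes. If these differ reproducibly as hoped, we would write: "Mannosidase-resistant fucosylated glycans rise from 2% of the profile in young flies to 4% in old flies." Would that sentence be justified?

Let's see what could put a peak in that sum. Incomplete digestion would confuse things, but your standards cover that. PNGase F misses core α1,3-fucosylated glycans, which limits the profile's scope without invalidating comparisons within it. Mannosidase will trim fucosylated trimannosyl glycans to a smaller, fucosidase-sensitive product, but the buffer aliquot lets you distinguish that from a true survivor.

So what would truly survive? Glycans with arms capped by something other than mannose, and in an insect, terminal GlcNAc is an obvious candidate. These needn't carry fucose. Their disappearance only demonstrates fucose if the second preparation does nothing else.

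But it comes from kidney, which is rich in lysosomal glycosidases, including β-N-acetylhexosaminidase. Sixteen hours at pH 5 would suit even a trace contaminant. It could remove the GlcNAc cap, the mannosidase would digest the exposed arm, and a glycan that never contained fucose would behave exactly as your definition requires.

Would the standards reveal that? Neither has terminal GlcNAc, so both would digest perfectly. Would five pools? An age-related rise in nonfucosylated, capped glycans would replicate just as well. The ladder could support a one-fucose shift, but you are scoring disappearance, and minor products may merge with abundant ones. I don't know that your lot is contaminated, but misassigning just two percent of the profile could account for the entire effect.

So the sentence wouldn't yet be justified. What you need is a measurement that tells a capped glycan with fucose from a capped glycan without it. If the contaminant is there, both lose their caps, both get trimmed and both leave their original positions, whether or not any fucose comes off. Watching those peaks vanish with this preparation therefore can't sort them. Their masses can, because fucose contributes 146.06 Da and GlcNAc contributes 203.08 Da.

So I'd collect the candidate peaks from the mannosidase-only digests of both age groups, which have never met the kidney enzyme, and get their compositions by mass spectrometry. Alongside that, I'd digest a separate aliquot with β-N-acetylglucosaminidase alone. A shift there would show that terminal GlcNAc explains the resistance to mannosidase, while the mass tells you whether the same glycan also carries fucose.

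Then sum only the surviving species shown to contain fucose, taking their abundances from the buffer profile. If that total rises from 2% to 4% across your pools, you can write the sentence for PNGase F-released glycans. If the peaks turn out to be capped but free of fucose, what you've found is an age-related rise in GlcNAc-terminated glycans, and you should report it as that.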